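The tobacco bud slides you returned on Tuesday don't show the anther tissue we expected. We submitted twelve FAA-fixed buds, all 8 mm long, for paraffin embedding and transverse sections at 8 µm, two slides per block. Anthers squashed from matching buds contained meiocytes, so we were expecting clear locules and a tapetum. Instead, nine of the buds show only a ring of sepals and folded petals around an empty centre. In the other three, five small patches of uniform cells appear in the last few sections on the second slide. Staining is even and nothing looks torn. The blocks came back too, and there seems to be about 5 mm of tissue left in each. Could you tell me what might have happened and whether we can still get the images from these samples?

Most likely the sections stopped short of the anthers. Cutting from the tip of a bud takes you through sepals and folded petals around an empty space first, and the five small patches in three buds are probably the sterile tips of the five anthers. Even staining and intact sections argue against a processing fault, so your locules should still be in the blocks.

To confirm this, look at a block under a stereoscope. If the pedicel end is still buried in the wax, cutting began at the tip as suspected. Sections from the base would have shown solid receptacle or ovary tissue.

Please send the blocks back for deeper sectioning, starting with one of those three. We would keep to 8 µm and check a section every 100 µm, either unstained with the condenser stopped down or with a quick toluidine blue stain. Once four locules appear in each anther, we would collect serial ribbons, then use that depth as a guide for the others, checking each because the other nine will need more trimming.

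There is no need to collect new buds unless that first block shows poor preservation or the wrong stage. For future submissions, specify sections through the middle of the anthers and include their distance from the tip in a dissected matching bud.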